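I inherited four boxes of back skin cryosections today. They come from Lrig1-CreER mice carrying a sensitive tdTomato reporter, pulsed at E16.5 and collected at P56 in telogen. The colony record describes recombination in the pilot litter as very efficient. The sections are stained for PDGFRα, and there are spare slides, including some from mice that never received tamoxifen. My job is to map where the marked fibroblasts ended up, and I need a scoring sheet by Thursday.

My first thought was to use reticular dermis as the blank, since Lrig1 defines the upper lineage. With recombination this efficient, though, I would end up failing perfectly good mice. A sparse pulse would give me mostly arrector pili and dermal papilla. Here I should also expect papillary label, many red sheath cells, red reticular fibroblasts and the odd Sca1+ cell in otherwise largely dark fat.

So my sheet needs a row for each of those six compartments in every mouse. I will enter the number of red PDGFRα+ cells over the total number of PDGFRα+ cells. I must keep the sheath out of the counts between follicles, or it will distort them, and tally mature adipocytes apart from their stromal neighbours. The slides without tamoxifen will be my test for leakiness.

I will stain spares for Sca1 to identify deep cells, because Dlk1 protein is gone by P56.

I cannot say whether deep label reflects weak Lrig1 expression at induction or later mixing. That is unresolved, and its extent is thinly documented, so I will rely on my own counts.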